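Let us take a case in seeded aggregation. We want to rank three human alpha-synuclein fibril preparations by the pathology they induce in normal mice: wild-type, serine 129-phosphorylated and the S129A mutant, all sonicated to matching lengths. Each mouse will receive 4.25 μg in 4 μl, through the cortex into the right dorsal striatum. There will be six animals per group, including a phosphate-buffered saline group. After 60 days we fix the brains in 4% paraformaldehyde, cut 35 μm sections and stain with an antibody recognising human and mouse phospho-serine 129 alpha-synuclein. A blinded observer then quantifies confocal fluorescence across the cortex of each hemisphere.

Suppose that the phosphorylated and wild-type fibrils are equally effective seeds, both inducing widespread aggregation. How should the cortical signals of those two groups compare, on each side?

Your antibody reports phospho-serine 129 whichever species carries it, so one inoculum is visible from the moment you inject it, while the wild-type one is not. That raises the possibility that injected fibrils reaching the cortex would make the phosphorylated group look like the better seed.

To size that up, imagine that neither preparation seeded anything. You would have 4.25 μg, roughly 300 pmol of subunits, deposited mostly in the striatum, with some along the needle track and a small fraction carried into connected neurons. That could stain clearly in the first days. But fibrils diffuse poorly through tissue, and over 60 days they face clearance, phosphatases and proteases that readily trim the exposed C-terminus carrying the epitope. You would expect at most some residue near the track, with little across the wider cortex and still less on the opposite side. To bias your comparison, that remnant would have to rival widespread inclusions that keep recruiting mouse protein and becoming phosphorylated. That is unlikely on either side.

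Normal phosphorylated synuclein, antibody cross-reactivity and autofluorescent macrophages at the wound can also contribute signal. These should be similar in the two fibril groups and modest beside widespread pathology, and your saline animals show the approximate baseline. The wild-type group is at no detection disadvantage, because the mouse's own kinases phosphorylate the new aggregates regardless of the seed's state.

With equally effective seeds, you should therefore see about equal cortical signals in the phosphorylated and wild-type groups on the right, and about equal signals again on the left. Both should exceed saline, and the injected right side should generally be stronger than the left. Any excess from the phosphorylated inoculum should be small and local to the needle track, without changing the ranking.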